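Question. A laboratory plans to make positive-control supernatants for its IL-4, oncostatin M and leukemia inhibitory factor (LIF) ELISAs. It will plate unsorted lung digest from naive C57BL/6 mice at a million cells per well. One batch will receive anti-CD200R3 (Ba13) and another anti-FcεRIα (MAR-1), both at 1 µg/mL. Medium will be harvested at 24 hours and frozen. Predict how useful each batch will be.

Model answer. The plan treats a triggered response as though its lead over background could only grow. In fact, signals can decay and controls can gain ground, so a long wait may shrink the contrast. For example, when ribosomal DNA is cut in human cells, end trimming initially depends on cell cycle stage, but the lagging cells catch up within hours and the distinction blurs.

Here the contrast is between stimulated and control medium. The MAR-1 batch will probably show elevated IL-4 and oncostatin M, but no extra LIF, which can be elevated at 3 hours without remaining so at 24. A sound LIF assay might then be blamed.

The Ba13 batch will probably resemble control medium for all three. This cannot be deduced from timing, because it also occurs at 3 hours, and it happens even though lung basophils express Cd200r3. Its cause is unknown.

The laboratory should use MAR-1 at 1 µg/mL, without priming, and harvest at 3 hours, when all three should be elevated and spontaneous release is lower. Since these findings are not consistent across laboratories, it should first try both antibodies and times on a small scale, and bank only medium that exceeds its isotype control for every cytokine.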